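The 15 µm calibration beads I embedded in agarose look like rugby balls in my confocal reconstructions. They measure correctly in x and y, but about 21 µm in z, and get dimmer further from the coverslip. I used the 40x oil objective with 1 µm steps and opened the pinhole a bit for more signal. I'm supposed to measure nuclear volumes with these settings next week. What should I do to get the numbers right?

The stretch is mostly refractive index mismatch. You're focusing from oil (about 1.52) into agarose (about 1.33), so the focus moves less than the stage does, and spherical aberration blurs and dims the image with depth. That predicts an apparent height of roughly 17 to 18 µm. The rest probably comes from the wider pinhole, thresholding and lensing by the beads themselves, especially if they're polystyrene.

For live or aqueous samples, borrow a 40x water immersion objective. Use #1.5 coverslips and adjust the correction collar for the brightest image at your working depth. Silicone immersion is also good for dense tissue or spheroids. If your nuclei are fixed, you can keep the oil objective and use a mountant near 1.52, but check for shrinkage and add spacers to avoid squashing them.

Return the pinhole to 1 Airy unit and take steps of about 0.3 µm, with pixels around 0.1 to 0.2 µm. Recover signal with averaging or a little more laser power, and avoid saturation, which makes objects look larger.

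If you're stuck with oil and an aqueous sample, stay within about 20 µm of the coverslip and multiply the z spacing by roughly 0.85, after checking that the software hasn't already corrected it. The exact factor depends on numerical aperture and depth. Don't simply use 15/21, because blur adds a roughly fixed length, so that ratio won't transfer to nuclei of another size.

Before next week, image beads at several depths in your actual sample medium, ideally including a second size near 6 µm. Plot measured height against true diameter at similar depths: the slope estimates the scaling error and the intercept estimates the blur. Aim for z and xy diameters agreeing within about 5 to 10%. If blur remains, deconvolve using a point spread function measured from subresolution beads. Finally, segment each nucleus relative to its own brightness, since a single global threshold makes deeper, dimmer nuclei look smaller.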